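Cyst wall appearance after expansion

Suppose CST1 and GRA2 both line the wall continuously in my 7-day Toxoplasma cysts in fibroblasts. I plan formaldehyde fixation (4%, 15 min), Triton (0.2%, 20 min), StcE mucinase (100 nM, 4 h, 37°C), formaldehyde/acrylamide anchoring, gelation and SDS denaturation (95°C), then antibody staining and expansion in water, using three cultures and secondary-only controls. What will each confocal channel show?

I first wonder whether the wall will expand at all. It is a dense, heavily glycosylated mesh that can resist SDS and heat, which would leave cysts compressed or torn inside expanded host cells. But CST1's mucin domain is central to that toughness, and four hours of StcE after permeabilization should loosen it. I therefore expect reasonably even expansion.

My next thought is that StcE cuts the very protein I want to see, before it is anchored to the gel. To erase the signal, though, digestion would have to destroy or release most of the epitopes. The wall has already been crosslinked with formaldehyde, and StcE cuts at particular glycosylated motifs without stripping the glycans or degrading the folded domains. Much of CST1 should stay in place and become anchored. An antibody against the mucin region could lose some brightness, which an undigested, unexpanded comparison with and without StcE would reveal, but I think complete loss is less likely. GRA2 has no comparable mucin domain and should be largely spared.

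Given continuous starting distributions and antibodies that recognize denatured protein, I expect both channels to outline the cyst, enlarged roughly fourfold. CST1 should form a continuous rim, and GRA2 should follow that rim, probably with additional signal in the matrix and parasite dense granules. Either may look finely grainy at the improved resolution, without true large gaps, and the secondary-only controls should show no wall outline.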